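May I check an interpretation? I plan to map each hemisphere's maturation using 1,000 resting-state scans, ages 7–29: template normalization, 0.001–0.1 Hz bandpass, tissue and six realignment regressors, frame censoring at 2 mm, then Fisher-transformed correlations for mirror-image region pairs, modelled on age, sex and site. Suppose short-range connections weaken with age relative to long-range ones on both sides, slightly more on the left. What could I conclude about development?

Resting-state correlation methods were developed largely in cooperative adults. Using them to compare ages assumes that residual artefact is small or similar across the range. This sample is unlikely to meet that assumption, because seven-year-olds generally move much more than adults.

Movement adds shared signal to nearby regions and, particularly after nuisance regression, can weaken distant correlations. As movement declines with age, short-range connections will therefore appear to weaken relative to long-range ones, which is exactly the proposed finding. Displacements of a few tenths of a millimetre can matter, so censoring at 2 mm is roughly ten times too permissive. Six realignment parameters and tissue regressors leave spin-history and delayed effects, and filtering before censoring spreads spikes into retained frames. The bias could rival the developmental effect, and 1,000 scans would only estimate it more precisely.

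Comparing hemispheres offers some protection because both share the same head movement, so symmetric artefact cancels on subtraction. That does nothing for the bilateral trend, however. Cancellation is also imperfect, since rotations, coil sensitivity and anatomical differences can affect mirrored regions unequally. This residue is probably much smaller than the main artefact, but a slight leftward difference needs only a slight bias.

As planned, the result would not establish a local-to-distributed maturation or faster development on the left. Motion probably explains a substantial part of the bilateral pattern, although a smaller real effect may remain. Reprocess with censoring near 0.2 mm framewise displacement, expanded motion regressors and censored frames handled before filtering. Then equalise retained data, include mean displacement in the model, and repeat the analysis in motion-matched age groups, checking that motion–connectivity relationships no longer depend on distance. Test the age-by-distance-by-hemisphere interaction directly. Whatever survives can be reported as a cross-sectional age difference consistent with maturation.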